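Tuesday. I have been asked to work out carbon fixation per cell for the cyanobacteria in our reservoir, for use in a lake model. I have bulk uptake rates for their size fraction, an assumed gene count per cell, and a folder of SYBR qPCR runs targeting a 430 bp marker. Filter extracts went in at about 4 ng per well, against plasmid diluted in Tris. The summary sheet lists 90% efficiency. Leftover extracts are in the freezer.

Cell number is my denominator, so a fivefold overcount would make every cell look five times less active. Can I trust those counts?

The product is long, and the plasmid wells contained next to no DNA. Wells like that can amplify more slowly than rich extracts, which pushes the calculated copies upward. That 90% does not reassure me, because it comes from the dilution series and says nothing about whether the extracts behaved alike.

I will start with the raw traces. LinRegPCR can estimate their baselines and fit log10 signal over four to six exponential cycles, and 100 × (10^slope − 1) gives me each well's percent efficiency. I will also move the threshold tenfold to see whether the counts drift.

If the standards lag, I will thaw the extracts and repeat everything with pUC19, checked against our primers, at 0.05 ng/µL final throughout the master mix, blanks included. This remedy has been little tested and depends on the mix, so I need to see the efficiencies converge, somewhere within 70–110%. Only then will I divide uptake by cells.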